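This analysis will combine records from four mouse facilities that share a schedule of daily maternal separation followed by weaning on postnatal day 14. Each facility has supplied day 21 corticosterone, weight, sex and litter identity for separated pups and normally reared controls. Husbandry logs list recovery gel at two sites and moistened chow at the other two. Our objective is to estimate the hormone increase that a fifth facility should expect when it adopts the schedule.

These values arise from separation together with a week of weaning food, which can decide whether corticosterone rises at all. Nutritionally incomplete gel tends to lower weight and raise the hormone, possibly through malnutrition, while chow may change neither. A pooled average could therefore describe no facility. We will check composition sheets, estimate separated-minus-control differences from litter means within each site, and combine only matching diets. Gel estimates will not be scaled down to predict chow. Because diet is entangled with site and outside evidence is sparse, the fifth facility will pilot its intended food.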